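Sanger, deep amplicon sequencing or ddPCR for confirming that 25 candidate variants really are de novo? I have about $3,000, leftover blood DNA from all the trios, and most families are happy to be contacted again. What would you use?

I'd use deep amplicon sequencing on the child and both parents. It confirms the variant and also detects low level parental mosaicism, which Sanger misses below roughly 15 to 20%. With pooling, it should fit your budget.

1. Inspect the original trio reads first, and confirm parentage from those data if you haven't already.
2. Design 180 to 250 bp amplicons with the variant covered by both reads. Check specificity with Primer-BLAST and avoid SNPs under the primers, since allele dropout in a parent can make an inherited variant look de novo.
3. Amplify each site in the trio and an unrelated control, using a high fidelity polymerase, about 50 ng of DNA and 25 to 28 cycles. Set up parents separately from children to prevent carryover, and include water blanks.
4. Combine products into four separately indexed pools for children, mothers, fathers and controls. As long as the amplicons differ, the locus identifies the family, so you only pay for four libraries.
5. Aim for 5,000 to 10,000 reads per amplicon. Allow roughly $1,000 to $1,800 for primers, PCR and outsourced sequencing, but get a quote before ordering.

A variant is confirmed when the child is near 50% and both parents match the control's background. You can usually detect parental mosaicism down to about 0.5 to 1%, though indels in repeats are noisier. Repeat any weak positive from a fresh PCR. A child well below 50% may be mosaic.

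Sanger is the better choice if you only need to establish that the child is heterozygous and neither parent is, and it would cost around $1,000 to $1,500 in both directions. Custom ddPCR assays for all 25 would probably exceed your budget, so save that for one or two borderline results.

There's no need to contact families yet. Request a second tissue if someone looks mosaic, or semen if recurrence risk matters, because negative blood cannot exclude germline mosaicism. Also request nonblood DNA from the parents if a candidate lies among many de novo calls in one region, since, rarely, an acquired deletion in a parent's blood hides inherited variants.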